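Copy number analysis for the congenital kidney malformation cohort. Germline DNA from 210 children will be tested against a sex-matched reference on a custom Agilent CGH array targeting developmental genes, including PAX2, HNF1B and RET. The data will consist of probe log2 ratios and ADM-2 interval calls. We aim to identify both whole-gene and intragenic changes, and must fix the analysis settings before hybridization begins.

An ADM-2 score is roughly proportional to an interval's absolute mean log2 ratio times the square root of its probe count, divided by noise. Long, faint artifacts can thus outscore real intragenic variants. Moving from threshold 6 to 8 sacrifices around half of true calls. That estimate includes unvalidated database matches and may differ for our design, but confirmed variants are among the losses.

We will therefore call at 6 without Fuzzy Zero. Intervals will advance if they have at least two probes, an absolute mean above 0.3, and at least one third of their probes above +0.5 for gains or below −0.8 for losses. Three-probe intervals will need two such probes. This should halve the false calls while preserving about nine tenths of the true ones.

Two trained readers will examine all profiles, including discarded calls and uncalled stretches, and rate candidates likely, possible or unlikely. False calls can survive both stages, particularly around RET. Only variants confirmed by qPCR will be reported.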